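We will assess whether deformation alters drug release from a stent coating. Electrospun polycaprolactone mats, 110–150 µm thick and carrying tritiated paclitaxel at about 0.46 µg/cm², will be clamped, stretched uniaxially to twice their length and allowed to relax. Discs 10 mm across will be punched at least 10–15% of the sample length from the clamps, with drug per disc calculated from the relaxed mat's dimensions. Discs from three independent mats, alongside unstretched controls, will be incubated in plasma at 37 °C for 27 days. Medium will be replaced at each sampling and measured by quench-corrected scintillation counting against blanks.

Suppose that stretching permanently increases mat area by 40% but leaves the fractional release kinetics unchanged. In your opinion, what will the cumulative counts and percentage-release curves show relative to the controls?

Stretching spreads the same drug over a larger area. A 10 mm disc covers about 0.785 cm², so a control holds roughly 0.36 µg of paclitaxel. After a 40% area increase, the loading falls to about 0.33 µg/cm², or 0.26 µg per disc.

Uneven stretching could make individual discs depart from that average. However, clamp effects are concentrated near the grips, which the punching avoids, and the middle of a fibrous mat should deform fairly evenly. Remaining differences should be small beside the 29% fall in loading, adding some scatter or a slight offset without changing the pattern. Calculating drug content from the relaxed dimensions is therefore appropriate.

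With fractional kinetics unchanged, cumulative counts from stretched discs will be about 71% of control counts at every time point, with the same curve shape. The percentage-release curves, each normalised to its own disc loading, will overlap within experimental scatter. The lower counts simply reflect less drug per disc.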